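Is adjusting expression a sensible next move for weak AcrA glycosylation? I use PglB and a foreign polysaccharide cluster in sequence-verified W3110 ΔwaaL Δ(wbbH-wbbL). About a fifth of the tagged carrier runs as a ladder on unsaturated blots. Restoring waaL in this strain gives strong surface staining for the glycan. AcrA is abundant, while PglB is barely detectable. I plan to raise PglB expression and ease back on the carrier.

Yes, go ahead. Leftover native O-antigen genes can suppress glycosylation in K-12 strains that lack only waaL, but your genotype shows that wbbH through wbbL are already gone. Your staining also shows that the glycan is made without them. Scarce PglB is therefore the natural suspect. Increase its expression gradually while watching growth, then adjust AcrA. Follow the ladder's share of total carrier signal along with purified conjugate sugar per litre, because lowering AcrA can improve the percentage without giving you any more product.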